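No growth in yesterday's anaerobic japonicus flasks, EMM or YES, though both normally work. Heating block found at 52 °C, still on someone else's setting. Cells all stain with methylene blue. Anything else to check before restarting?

If the inoculum went through that block, heat almost certainly killed it. That fits both the staining and the failure in two media. Check these as you restart:

1. Confirm that the cells actually sat in the block. If they didn't, check the starter's viability and the incubator temperature.
2. Reset the block to 30 °C and verify it with a thermometer in a tube of water.
3. Stain some healthy cells, which should stay mostly colourless.
4. Use an unheated starter or fresh colony, and run an aerobic flask alongside. Growth only in air points to the anaerobic setup, while failure in both points to the inoculum or media.

There's no need to remake the media yet. Label the block with your name and temperature while you're using it.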